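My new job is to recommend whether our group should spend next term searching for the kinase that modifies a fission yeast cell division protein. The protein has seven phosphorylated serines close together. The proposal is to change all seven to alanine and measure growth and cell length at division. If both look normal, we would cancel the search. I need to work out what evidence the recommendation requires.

A cluster with every serine changed to alanine can look normal even when changing only some causes clear defects. This happens in budding yeast Ltv1. Whether our protein behaves that way is unsettled, so a normal seven-alanine strain would be inconclusive, and cancelling on that basis could discard a real regulatory step.

The most useful addition is several partial mutants, built in the same round. Their effects can differ, so I'll take serines 1–3, 3–5, 5–7 and 1/4/7. I'll measure growth and division length beside the full mutant, wild type and a deletion, if viable. For the most defective subset, I'll add a glutamate version as a rough mimic of phosphorylation.

A defective subset would keep the cluster worth pursuing however healthy the full mutant looks, and better growth with glutamate would strengthen the case for finding the kinase.

I'll ask for the four extra strains now and hold the decision on next term until we have scored the whole panel.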